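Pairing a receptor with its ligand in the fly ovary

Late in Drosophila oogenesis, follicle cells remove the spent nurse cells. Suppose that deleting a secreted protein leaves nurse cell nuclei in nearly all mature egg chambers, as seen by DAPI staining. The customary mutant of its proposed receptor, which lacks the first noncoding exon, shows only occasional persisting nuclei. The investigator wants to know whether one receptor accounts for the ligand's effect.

First obtain a receptor allele that removes the coding region, and verify protein loss on an ovary blot. Losing a noncoding exon can leave enough receptor to clear most nurse cells, which makes a sole receptor look redundant. Score the new allele, the customary one, the ligand null and wild type together, counting affected chambers and nuclei per chamber. If the two nulls agree, no backup receptor is needed to explain the data, although a co-receptor remains possible. Pursue double mutants only if a gap persists, and make them with the verified null.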